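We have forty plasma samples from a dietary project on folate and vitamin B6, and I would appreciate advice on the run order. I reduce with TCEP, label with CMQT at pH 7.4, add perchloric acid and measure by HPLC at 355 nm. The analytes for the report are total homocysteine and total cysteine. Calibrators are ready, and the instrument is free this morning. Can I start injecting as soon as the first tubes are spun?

The usual practice is to inject soon after precipitation, and its weakness appears when you also want HPPTCA, the adduct of cysteine and pyridoxal phosphate. Residual CMQT labels that compound slowly in acid, so its peak needs about five hours at room temperature to develop. Your report covers only total homocysteine and cysteine. Both are labelled within minutes after reduction, so you can start this morning.

Combine 50 µL of plasma with 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M TCEP. After 15 minutes, add 10 µL of 0.1 M CMQT and allow five minutes. Add 10 µL of 3 M perchloric acid, spin at 12,000 × g for ten minutes at 4 °C, and inject the supernatant. Process the calibrators identically and include your normal quality controls.

The project's interest in vitamin B6 does not alter this plan. Any HPPTCA present forms a separate derivative, and the cysteine peak barely changes as it appears. Waiting would add nothing to the results you need.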